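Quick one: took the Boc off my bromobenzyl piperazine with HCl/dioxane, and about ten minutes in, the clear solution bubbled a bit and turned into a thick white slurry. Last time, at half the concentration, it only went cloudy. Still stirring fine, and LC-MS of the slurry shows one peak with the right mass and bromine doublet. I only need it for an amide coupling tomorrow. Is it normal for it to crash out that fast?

Yes, that's normal. The piperazine hydrochloride is barely soluble in dioxane, so at twice the concentration it comes out sooner and thicker. The bubbles are carbon dioxide and isobutene from the Boc group, so keep the flask vented.

Give it an hour or so in total, since the Boc compound can also precipitate as its salt. If your LC-MS sample included the solid, fully dissolved, and the peak is at a different retention time from the starting material, you're done. Retention time matters because Boc can fall off in the source.

Dilute with two or three volumes of ether or MTBE, filter, wash with more ether and dry under vacuum overnight. If the solid turns sticky in air, just concentrate it and evaporate from toluene a couple of times. You can use the salt directly tomorrow.

- Treat it as the dihydrochloride when weighing, since both nitrogens are basic. A yield slightly over 100% usually means retained dioxane or HCl.
- For the coupling, stir 1 equiv of acid, 1.1 equiv HATU and 2 equiv DIPEA in DMF at about 0.2 M for five minutes. Then add 1.1 equiv of the salt, premixed in DMF with another 3 equiv DIPEA. It's usually finished in an hour or two at room temperature.
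- If it's sluggish, spot a drop on damp pH paper and add more DIPEA if it isn't basic.
- At workup, dilute with ethyl acetate and wash with bicarbonate, water and brine. Skip the usual acid wash, because your amide still has a basic nitrogen and could end up in the aqueous layer.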